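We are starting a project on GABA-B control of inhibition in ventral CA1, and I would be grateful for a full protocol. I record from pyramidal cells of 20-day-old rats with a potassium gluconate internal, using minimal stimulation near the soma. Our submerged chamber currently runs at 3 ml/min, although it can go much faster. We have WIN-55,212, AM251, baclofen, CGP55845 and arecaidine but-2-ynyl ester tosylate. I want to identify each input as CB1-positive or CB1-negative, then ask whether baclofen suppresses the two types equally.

The most important choices are to keep WIN brief and to turn up your pump. WIN is lipophilic, and a conventional application of 10 minutes or more would persist into the baclofen test. Reversing it with AM251 would leave CB1 receptors occupied. Since you only need to recognize sensitivity, you can stop at a partial effect, which can wash out by itself.

1. Raise the flow to 10-12 ml/min and confirm that the bath holds about 32 °C at that speed. Use 300 µm slices and block ionotropic glutamate receptors.
2. Set the stimulus just above threshold, repeat it every 10 seconds, and collect 5 minutes of control responses.
3. Switch to 1 µM WIN for 2 minutes. Switch back even if the IPSC is still falling.
4. Average the sweeps spanning the dip, with failures, and compare them with control periods of the same length. Sensitive inputs typically shrink by about two-fifths, but this is variable and serves only for classification.
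5. Rinse for about 5 minutes without AM251. The mean must return to its control range and stay there. If it does not, rinse longer or discard the recording.
6. Give 10 µM baclofen for 5 minutes and take your measurement in minutes 3-5. At −65 mV with your internal, an outward current on the order of 90 pA shows that it has reached the cell.
7. Exchange baclofen for 5 µM CGP55845. A returning IPSC makes rundown an unlikely explanation.
8. End with your arecaidine ester at 10 µM. This M2 agonist should roughly halve putative parvalbumin inputs, giving the WIN-insensitive group a positive marker.

The quick recovery rests on limited evidence, and other pulse lengths and flows are untested. If your recordings cannot tolerate the faster flow, verify washout in pilots before proceeding. Should that fail, move WIN to the end or screen by depolarization-induced suppression of inhibition. Also, some receptors could retain drug despite a restored amplitude, so give baclofen first in some cells if CB1 and GABA-B interactions would affect your conclusion.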